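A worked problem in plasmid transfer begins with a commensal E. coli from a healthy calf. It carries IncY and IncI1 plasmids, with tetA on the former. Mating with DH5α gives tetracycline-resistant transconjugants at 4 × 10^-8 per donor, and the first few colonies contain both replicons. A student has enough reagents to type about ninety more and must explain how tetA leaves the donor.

Spend those reagents on thirty colonies each from counterselectable DH5α, HB101 and a non-K-12 strain, mated in parallel with the same donor cultures. When transfer is this rare, even recA⁻ laboratory recipients can recover different products, so further DH5α colonies could leave a route hidden. Reports of this effect are mixed; check by scoring tetA and both replicons separately for each strain. Then transform each product into one plasmid-free host and mate again, into both a shared recipient and the original one. A steep frequency increase suggests that a rare rearrangement preceded efficient conjugation.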